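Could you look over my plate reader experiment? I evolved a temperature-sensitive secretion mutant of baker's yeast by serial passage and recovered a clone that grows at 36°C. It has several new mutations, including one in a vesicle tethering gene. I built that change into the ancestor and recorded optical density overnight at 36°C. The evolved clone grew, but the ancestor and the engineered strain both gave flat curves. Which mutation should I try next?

Stay with this one for now. Your clone may need several mutations together to grow at 36°C, so a real suppressor alone could still give a flat curve.

Lower the temperature in 0.5°C steps until the ancestor barely grows, checking the temperature in the wells. Then compare the ancestor, evolved clone and engineered strain on one plate at each step from there to 36°C. Even half a degree can expose a modest benefit. If independent engineered clones outgrow the ancestor only in the cooler runs, you have a partial suppressor.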